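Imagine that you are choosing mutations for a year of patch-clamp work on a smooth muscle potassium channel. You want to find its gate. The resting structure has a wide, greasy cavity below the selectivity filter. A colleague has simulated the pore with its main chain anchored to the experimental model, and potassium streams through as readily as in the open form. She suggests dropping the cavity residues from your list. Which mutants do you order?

Keep those residues for now. Their helices may need to move inward to drive water out and stop ions, and her anchors prevent exactly that. Ask her to release both structures completely, wait at least 200 nanoseconds without voltage until shape and hydration settle, and then measure currents in unrestrained replicas. If only the resting pore tightens slightly, loses much of its water and barely conducts, with no lipids intruding, prioritize the side chains that turn inward. The simulation cannot prove that cells close the channel this way, so your recordings must test it.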